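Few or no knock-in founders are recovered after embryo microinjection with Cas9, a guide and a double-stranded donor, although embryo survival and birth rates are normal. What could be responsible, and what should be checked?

Most likely either the guide cuts poorly or end joining is outcompeting donor repair. Sequence the target in existing pups or about 20 injected blastocysts to distinguish these.

If indels are rare, use fresh Cas9 protein with a proven control guide, and try other guides. If they are common, check that the cut lies within about 10 bp of the insertion, the arms match your strain, and the edited allele cannot be recut. Deliver clean donor into the pronucleus. If that fails, try long single-stranded DNA, an AAV donor or, in mice, two-cell injection (in macaques, stay with zygotes). Transient Polq knockdown with CasRx may also help by suppressing microhomology-mediated end joining, though gains vary by locus, so test it against control guides.

Before redesigning, genotype with internal and both junction PCRs, since flanking primers favour the shorter allele. Knock-ins present in blastocysts but absent in pups suggest a harmful allele.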